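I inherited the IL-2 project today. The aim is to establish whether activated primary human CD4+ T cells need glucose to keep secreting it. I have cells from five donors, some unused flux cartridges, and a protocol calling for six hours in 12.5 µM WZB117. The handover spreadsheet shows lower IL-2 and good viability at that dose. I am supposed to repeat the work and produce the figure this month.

Cells given glutamine without glucose still respire, and blocking glucose entry should not change that rate. That gives me a test of the drug which the viability column cannot provide.

I need it, because WZB117 can cut these cells' oxygen use from 1 µM upward, about a hundredfold below the dose that shuts glycolysis down. Our protocol might be partly inhibiting both. Published experience is uneven, so I want my own measurements.

I'll record a glucose-free baseline, then 25 minutes with vehicle or 1, 5, 12.5, 25, 50 or 100 µM. Glucose follows at 1 g/L, then 2-deoxyglucose at 4.5 g/L. For each dose, I'll compare two things with vehicle: the fraction of baseline respiration left just before glucose, and the acidification jump afterward.

I'll keep a dose only if the jump nearly disappears while respiration and viability hold across donors, including over six hours in our medium. I doubt one exists, so I'm ordering glucose-free medium and dialysed serum to measure IL-2 with glucose removed and replaced.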